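When two processes can yield one result, removing either may seem to do nothing. Cells lacking the sorting factor AP-1 still empty cargo from the Golgi, their protein dispatch compartment, at about the usual rate. Tubules carry it off, apparently unsorted, and conceal the defect.

Likewise, a protein stripped of its nuclear import motif can rejoin its partner once given a replacement signal. The original motif nevertheless contributes to that association, and the replacement possibly covers for it. In both cases, the assay records success without recording the means.

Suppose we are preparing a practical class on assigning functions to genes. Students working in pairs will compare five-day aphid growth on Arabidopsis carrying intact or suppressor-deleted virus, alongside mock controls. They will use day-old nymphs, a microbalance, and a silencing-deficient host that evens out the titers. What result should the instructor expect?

Weight is another record of outcome without means, open to the same concealment. The suppressor is the deleted part, like AP-1. The host mutation, like the replacement signal, is a repair that may bring an activity of its own into play.

Expect both infections to slow growth, tempting students to declare the suppressor irrelevant. Yet intact virus, which deters feeding on normal plants, can appear toxic on this host, while the deletion virus reproduces deterrence. That assignment is a particular finding from one ecotype and clone, and needs confirming locally.

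Since similar weights vouch for neither the host nor the gene's irrelevance, add all three treatments on wild type. Supply 12-hour electrical feeding traces from about 15 adults per treatment, and have students reweigh nymphs, mocks included, after a stay on healthy wild type. They should read less feeding with recovery as deterrence, and undiminished feeding without recovery as toxicity, then name the treatment that matches normal infection.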